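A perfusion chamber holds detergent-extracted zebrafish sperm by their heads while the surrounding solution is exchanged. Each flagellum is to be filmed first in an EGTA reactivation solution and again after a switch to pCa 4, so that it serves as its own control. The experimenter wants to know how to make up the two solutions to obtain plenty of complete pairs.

A pair requires beating in both solutions. With N cells and beating fractions p at ATP concentration A,

pairs ≤ N × min[p_EGTA(A), p_Ca(A)].

Increasing A speeds beating but shrinks both fractions, especially p_Ca, which can reach zero around 150–200 µM. Calcium therefore sets the ceiling, and tuning in EGTA cannot reveal it. Test 50, 100, 150 and 200 µM ATP in both solutions, keeping 50 µM ADP to limit frequency variation. Fill both reservoirs at the level maximizing steady beating in calcium. The cutoff is thinly documented, so recheck it whenever buffers change.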